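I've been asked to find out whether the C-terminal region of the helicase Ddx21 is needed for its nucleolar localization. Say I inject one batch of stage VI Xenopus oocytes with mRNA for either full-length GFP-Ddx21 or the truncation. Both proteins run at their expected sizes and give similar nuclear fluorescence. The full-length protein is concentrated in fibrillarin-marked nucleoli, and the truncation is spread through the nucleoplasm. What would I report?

I need to decide whether the diffuse signal tells me something about the missing region. An oocyte negative can mislead when the intact fusion itself fails to collect in nucleoli, as happens with certain true residents. A truncation then looks diffuse whatever I have removed, and I have no basis for mapping anything.

Here the full-length protein accumulates in the very same batch of oocytes. These cells can therefore show the behavior I am testing, and I have a proper reference for its loss. The truncation is intact and present in the nucleus at a similar level, so the ordinary reading applies. There is no reason to add embryos or redesign the tag.

I'll outline nucleoli in the fibrillarin channel, subtract background, and divide nucleolar GFP intensity by that of the nearby nucleoplasm. I'll average within each oocyte and compare the two constructs with oocytes as the replicates. Given the pattern described, I'll report that the C-terminal region is required for detectable nucleolar accumulation of Ddx21 in oocytes.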